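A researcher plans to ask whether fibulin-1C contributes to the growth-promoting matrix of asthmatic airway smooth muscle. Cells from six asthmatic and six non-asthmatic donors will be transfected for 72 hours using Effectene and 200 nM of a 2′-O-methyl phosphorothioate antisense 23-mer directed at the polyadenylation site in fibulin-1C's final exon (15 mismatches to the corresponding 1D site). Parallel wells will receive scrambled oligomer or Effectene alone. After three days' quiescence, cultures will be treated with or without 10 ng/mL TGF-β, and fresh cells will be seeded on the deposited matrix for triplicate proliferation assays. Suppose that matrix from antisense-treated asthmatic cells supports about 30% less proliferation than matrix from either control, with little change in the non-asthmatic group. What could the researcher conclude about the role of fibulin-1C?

What does this assay respond to? The fresh cells sense whatever the earlier cells left behind, so I need to consider other ways of changing that matrix. Could the oligomer also silence fibulin-1D? With 15 mismatches in 23 bases, stable pairing at that site is implausible, so I dismiss that. Blocking the 1C polyadenylation site could instead divert some transcripts towards 1D, but that would have to raise 1D substantially, and 1D would have to inhibit growth, which is a less likely explanation.

If fibulin-1C played no part, what would I see? Phosphorothioate stickiness or transfection toxicity could leave a poorer matrix, but the scrambled oligomer should do likewise, and non-asthmatic cultures should suffer too. Neither happens. A sequence-specific off-target effect remains possible, although it would also need to favour asthmatic cells.

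I would conclude that fibulin-1C probably contributes to the growth-promoting activity of asthmatic matrix, provided that routine isoform measurements show 1C falling with 1D roughly unchanged. A second oligomer or rescue would strengthen this. The 30% is the effect of the knockdown achieved, and it does not distinguish direct signalling by fibulin-1C from a role in assembling other matrix proteins.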